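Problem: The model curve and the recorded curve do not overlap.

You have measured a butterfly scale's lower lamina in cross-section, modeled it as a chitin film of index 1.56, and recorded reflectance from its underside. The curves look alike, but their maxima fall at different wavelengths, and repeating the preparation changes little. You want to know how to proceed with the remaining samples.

Check the direction and size of the mismatch. Recorded features lying consistently 40–80 nm to the red are expected and do not alone imply bad sections. Chasing tilt recovers only about 1 nm of thickness, while removing the coating's contribution increases the disagreement.

Move predicted peaks and troughs 40–80 nm redward, or alternatively model a lamina 20–25 nm thicker. This may not hold on every instrument, as reports differ. Derive your own value from sections and spectra of thin through thick laminae, then confirm it on separate specimens.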